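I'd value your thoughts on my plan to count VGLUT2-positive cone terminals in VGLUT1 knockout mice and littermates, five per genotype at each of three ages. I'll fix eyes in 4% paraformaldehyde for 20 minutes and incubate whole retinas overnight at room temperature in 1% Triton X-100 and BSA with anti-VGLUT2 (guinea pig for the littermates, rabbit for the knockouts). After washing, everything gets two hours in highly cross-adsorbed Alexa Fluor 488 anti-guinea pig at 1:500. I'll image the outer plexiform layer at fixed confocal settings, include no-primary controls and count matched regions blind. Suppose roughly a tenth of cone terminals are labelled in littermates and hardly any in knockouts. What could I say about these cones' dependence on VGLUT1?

Let's follow a VGLUT2 molecule in a cone terminal. It is fixed in place, Triton opens the membranes around it, and overnight an antibody finds it. We might wonder whether antibodies reach the outer plexiform layer evenly in a whole mount, but labelling in the littermates shows that they get there, and access would have to fail almost completely in knockouts alone to explain this pattern. With the same light fixation and detergent, that is unlikely.

Now we add the secondary. In a littermate, our molecule carries guinea pig IgG, which the anti-guinea pig antibody binds and lights up. In a knockout, it carries rabbit IgG, which a highly cross-adsorbed anti-guinea pig antibody is purified to ignore. The secondary washes away and the terminal stays dark, however much VGLUT2 it holds. That is enough to produce the entire difference at every age. Our no-primary controls would look clean and give no warning, and the knockouts would simply resemble them.

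So we could say nothing about dependence on VGLUT1, only that about a tenth of littermate cone terminals label for VGLUT2. We can confirm the detection failure by looking at knockout ganglion cells, which normally express VGLUT2 and should also be dark. We then need to stain both genotypes together with the same guinea pig primary and its matching secondary, adding cone arrestin or peanut agglutinin to distinguish missing terminals from missing VGLUT2. An anti-rabbit secondary could reveal signal in the existing knockouts, but different primaries would still confound the counts.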